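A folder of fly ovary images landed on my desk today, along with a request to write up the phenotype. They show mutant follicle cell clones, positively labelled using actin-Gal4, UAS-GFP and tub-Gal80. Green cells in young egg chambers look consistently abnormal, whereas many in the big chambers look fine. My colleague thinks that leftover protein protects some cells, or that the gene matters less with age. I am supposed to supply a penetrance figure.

The normal-looking green cells are concentrated in older chambers, and the driver is actin-Gal4. That combination matters: starting at stage 6, it can light up cells that never lost Gal80, probably by overwhelming the repressor. Counting those would make a complete defect seem patchy. I'll stage everything, calculate penetrance for stage 5 and younger, and mark the rest as genotype uncertain.

I shouldn't assume our stock leaks, as this has only been described by one lab, without numbers. Matched females with no FLP will tell me. Skipping the heat shock would be less convincing, since spontaneous clones could still form.

To test my colleague's ideas, I want same-stage clones recognised by missing ubiquitin-driven nuclear GFP. Dark cells aren't automatically mutant either, because rough dissection can drain GFP and antibody signal while leaving cells looking well. That means careful needle work, no pipetting until fixation, a search for twin spots, and clone-free ovaries processed alongside. If the normal-looking mutants vanish, mislabelling is the likely explanation. If they remain, perdurance deserves a hearing.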